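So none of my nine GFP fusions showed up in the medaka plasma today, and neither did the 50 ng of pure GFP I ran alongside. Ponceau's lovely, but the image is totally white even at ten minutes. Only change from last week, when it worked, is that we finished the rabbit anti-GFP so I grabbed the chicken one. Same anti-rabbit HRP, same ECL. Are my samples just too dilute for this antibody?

The problem is almost certainly your secondary, because anti-rabbit HRP doesn't recognize chicken IgY. Dilute samples wouldn't explain losing 50 ng of pure GFP, which should be blazing, so today's blot tells you nothing about your fusions yet.

You can probably rescue the same membrane without stripping. Wash it in TBST three times for five minutes, add anti-chicken IgY HRP at about 1:5,000 in blocking buffer for an hour at room temperature, then wash and develop. Start with a few seconds' exposure, as the standard may saturate. If the membrane has dried or sat for days, reblock and repeat the chicken primary first, rewetting with methanol beforehand if it's dry PVDF.

If nobody nearby has anti-chicken HRP, borrow a rabbit anti-GFP and reprobe using your current secondary.

Should the standard stay blank with the right secondary, spot a little diluted secondary on a scrap of membrane and add ECL. A glowing spot clears the HRP and substrate, leaving the chicken primary as the suspect, so check its dilution and that it's suitable for westerns. Only if the standard appears and the plasma lanes don't is it worth enriching your samples with GFP nanobody beads.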